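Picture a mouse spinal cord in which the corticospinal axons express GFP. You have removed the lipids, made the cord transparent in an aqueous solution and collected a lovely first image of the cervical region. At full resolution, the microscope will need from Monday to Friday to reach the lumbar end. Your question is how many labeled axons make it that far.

By Friday, some axons may be too dim to count. Turning down the laser only helps so much, because GFP also fades as it sits. So add EDTP, sold as Quadrol, at one percent by weight to your matching solution, your mounting gel and your bath. Forget the bath, and it washes out. Expect roughly forty percent more brightness and slower fading. Protection is incomplete, and the weeklong evidence is thin, so try your schedule on treated and untreated slices first. Then, on Friday, photograph Monday's field again and compare.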